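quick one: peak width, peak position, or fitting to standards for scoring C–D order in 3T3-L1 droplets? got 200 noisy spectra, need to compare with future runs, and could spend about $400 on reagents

Fit to standards. Using the whole C–D band tolerates noise better than width or position, and remeasuring the standards helps keep future runs comparable.

Assuming your label is palmitate-d31, use dried mixtures of the phospholipids DOPC and DPPC-d62, at DOPC/DPPC-d62 ratios from 0 to 8 in steps of 0.5. Skip palmitic/oleic acid mixtures, which tend to separate and can miss the band shape of ordered, palmitate-loaded droplets. Your $400 should cover small quantities, but price the DPPC-d62 first.

Normalize the references to equal area and interpolate between ratios, then fit each unsmoothed spectrum over about 2000 to 2300 cm⁻¹ as a scaled reference plus background and a linear baseline. The score is the best-fitting ratio, with lower meaning more ordered. Check the match to your 3T3-L1 droplets, and don't read much into differences at the fluid end. Remove cosmic spikes first, apply one signal-to-noise cutoff throughout, and summarize by dish.

For later runs, freeze reference aliquots, keep the temperature and grating the same, and check silicon at 520.7 cm⁻¹ each session.

Width is the better fallback if the references leave systematic residuals, though you may need to average spectra within each dish. Position comes last because its shifts are only a few wavenumbers, close to instrument drift. Before ordering anything, overlay your group averages to see how much shape difference there is to score.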